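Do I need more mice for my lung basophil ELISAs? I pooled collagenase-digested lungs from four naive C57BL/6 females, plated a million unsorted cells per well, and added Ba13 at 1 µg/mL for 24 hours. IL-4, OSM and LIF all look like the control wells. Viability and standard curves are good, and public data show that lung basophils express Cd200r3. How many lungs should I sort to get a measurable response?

Try another antibody before using more animals. A lung yields only around twenty thousand basophils, but unsorted naive digests can respond without IL-3 or added IgE. Ba13 activates other basophil preparations, yet at your dose it can do nothing detectable in lung. Epitope damage during digestion is one unproven explanation.

Keep your plating density and add MAR-1, which targets FcεRIα, at 1 µg/mL. Include medium-only and matched isotype wells. Retain a Ba13 condition too, because experience varies between labs and you should see whether the difference holds for your digest.

Take the supernatant after 3 hours. IL-4 and OSM remain elevated the next day, but by then spontaneous release is higher and the LIF response has gone. An earlier harvest alone is unlikely to rescue Ba13.

If MAR-1 lifts IL-4 above isotype while Ba13 stays flat, your cell numbers and IL-4 ELISA are adequate, and the stimulus is the likely problem. Save sorting or depletion for proving the source, since MAR-1 also binds some Fcγ receptors and neutrophils express OSM transcripts.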